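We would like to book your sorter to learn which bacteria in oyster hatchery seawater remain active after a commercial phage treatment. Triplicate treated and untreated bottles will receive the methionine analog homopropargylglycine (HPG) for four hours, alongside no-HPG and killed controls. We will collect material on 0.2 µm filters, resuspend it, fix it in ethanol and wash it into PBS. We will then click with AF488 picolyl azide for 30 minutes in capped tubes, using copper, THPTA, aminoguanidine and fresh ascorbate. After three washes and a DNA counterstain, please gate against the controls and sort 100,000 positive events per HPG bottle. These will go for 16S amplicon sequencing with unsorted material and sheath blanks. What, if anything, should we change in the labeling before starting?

Your readout needs cells that stay whole, become bright enough to gate and still contain amplifiable DNA, so the click mixture is the first thing to consider. Copper and ascorbate also generate reactive oxygen, which can nick DNA. However, THPTA limits that damage, aminoguanidine traps reactive ascorbate byproducts, and capping restricts the oxygen supply. After only 30 minutes, 100,000 cells should provide ample template for a short 16S amplicon.

HPG can slow growth as it replaces methionine, but four hours is a reasonable compromise, and both arms share the exposure. Uptake differs among taxa, so an unlabeled organism isn't necessarily inactive. Infected cells can also keep translating until they lyse, which means a positive shows activity during the pulse without proving survival.

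Filtration and ethanol may lose some fragile cells, although unsorted material taken after the same processing will share that bias. Those steps also remove free HPG and most of the seawater calcium and magnesium that could precipitate in PBS. Dye sticking to debris should be handled by your washes, counterstain and no-HPG controls, while the sheath blanks cover DNA introduced by the sorter.

The phage product is the one ingredient that differs between arms, and it brings its carrier liquid along. If that contains leftover culture broth, it could feed bacteria or supply methionine that competes with HPG. A purified or heavily diluted preparation should do little of either, and nothing you describe suggests a rich carrier. Lysed cells will release nutrients too, but that is part of the treatment's real effect. Neither gives me a reason to raise the HPG dose or lengthen the pulse.

I would keep the labeling as written and book the sort. My one precaution is to make sure the no-HPG and killed controls include both treated and untreated water, since lysis debris could shift the background and therefore the gate. I am fairly confident you will get sortable positives and usable libraries. Because you are collecting a fixed number of events, read the sequences as the composition of the active community, alongside the positive fraction we record for each bottle.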